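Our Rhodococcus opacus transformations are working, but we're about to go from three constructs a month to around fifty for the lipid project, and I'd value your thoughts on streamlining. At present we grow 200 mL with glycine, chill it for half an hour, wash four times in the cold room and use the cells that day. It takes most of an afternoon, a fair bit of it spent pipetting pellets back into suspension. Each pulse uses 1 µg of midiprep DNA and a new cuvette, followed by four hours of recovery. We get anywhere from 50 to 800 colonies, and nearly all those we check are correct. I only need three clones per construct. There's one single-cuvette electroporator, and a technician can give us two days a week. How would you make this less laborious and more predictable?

The biggest saving is to make one large batch of cells and freeze it. You only need three clones, so you can afford to lose some efficiency.

1. Grow 1 L with your usual glycine and harvest at a fixed OD. That should give five times your current number of aliquots.
2. Try two washes in cold 10% glycerol, using a refrigerated centrifuge and an ice bucket. Loosen pellets by vortexing in a few millilitres before topping up. Restore a third wash if they arc. If stubborn clumps are what slows resuspension, try a portion unchilled with room temperature washes, since cold makes some actinomycetes clump. Ice the final suspension, and switch only if it disperses more easily and still transforms well after freezing.
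3. Freeze single-use aliquots at minus 80 °C, and test each batch with a reference plasmid.
4. Switch to column minipreps eluted in water, starting at 200 to 500 ng per pulse.
5. Pulse twelve or thirteen constructs weekly, with recovery tubes filled beforehand and one no-DNA control. One electroporator is plenty, and fresh cuvettes are worth keeping to prevent cross-contamination.
6. Compare two hours of recovery with four. Overnight may suit the schedule better, though clones may then be siblings.
7. Plate a tenth and the remainder separately, pick four colonies and check them by colony PCR.

Trial the changes on two familiar constructs first, and keep any shortcut that reliably leaves twenty colonies. The technician can then transform on one day and screen on the other, with fresh cells and midipreps reserved for stubborn constructs.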